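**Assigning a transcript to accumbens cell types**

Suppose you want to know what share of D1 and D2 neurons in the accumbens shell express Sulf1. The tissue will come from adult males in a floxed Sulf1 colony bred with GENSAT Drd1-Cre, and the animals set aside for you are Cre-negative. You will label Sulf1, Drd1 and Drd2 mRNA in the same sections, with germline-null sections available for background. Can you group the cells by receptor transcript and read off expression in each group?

Yes. The difficulty associated with this colony belongs to its Cre-positive floxed animals. In the adult male shell of those mice, Sulf1 signal is below threshold in most neurons of both classes, which makes their D2 cells a misleading stand-in for normal expression. Your animals carry no Cre. With their floxed genotype confirmed in the usual way, they are the colony's ordinary controls, and their neurons can be classified by their own receptor transcripts.

1. Cut sections at matched levels and outline the shell by anatomical landmarks, so that every mouse contributes comparable tissue.
2. Hybridize these sections alongside the null sections, and image them with the same settings. Background estimates transfer poorly between separately handled batches.
3. Call a neuron D1 if it expresses Drd1 alone, and D2 if it expresses Drd2 alone. Tally the few that express both and leave them out of the two main groups.
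4. Choose the Sulf1 threshold by comparing coded Cre-negative and null images. Expect some background. With a weak probe that extends into retained exons, a one-dot rule can call about a fifth of null cells positive. If the two genotypes cannot be told apart, improve the assay.
5. For each class in each mouse, divide the number of Sulf1-positive neurons by the number scored. Record dots per cell as well, because equal positive fractions can conceal different amounts of signal.
6. Summarize across mice, treating the animal as the replicate, and show the null background next to the estimates.

The question involves no conditional deletion, so it calls for neither excision measurements in sorted cells nor a different driver. Classify the neurons by Drd1 and Drd2 as planned, and report Sulf1 expression for each class.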